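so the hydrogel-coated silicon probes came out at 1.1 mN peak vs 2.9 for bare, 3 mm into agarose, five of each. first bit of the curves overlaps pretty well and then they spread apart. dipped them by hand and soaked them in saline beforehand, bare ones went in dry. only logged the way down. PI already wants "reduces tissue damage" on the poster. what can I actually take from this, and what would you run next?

You can say that the coated, presoaked probes had about 60% lower peak insertion force in agarose. You can't yet credit the coating, because only that group went in wet, and agarose can't tell you about tissue damage.

Curves that overlap early and then separate suggest similar tip penetration with less friction along the shank. A lubricating hydrogel is the likeliest explanation, but surface water could contribute. Hand dipping may also have left the tips nearly bare, which would give the same early overlap. The coating might also change how the gel cracks, since a straight crack can advance at nearly constant force while conical cracks compress the gel ahead and make force climb. How much cracking and friction each contribute varies between labs, so check both.

Next I'd run bare dry, bare soaked and coated soaked probes, with at least five separate probes each. Match the soak time and delay before insertion, keep your original speed, and randomize the order across fresh spots in the same gel. If time is short, bare soaked is the essential addition. If it falls to around 1.1 mN, wetting explains your result, and if it stays near 2.9, the coating does.

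Log the whole cycle, including a 30 to 60 second hold at 3 mm and withdrawal. Pulling out involves almost no cutting, so lower withdrawal force is good evidence for reduced friction. You can already compare the slopes after puncture in your existing traces, though slope alone can't separate friction from cracking. For that, also film a few extra bare and coated insertions with a dye that enters cracks, such as DiI at 2 mg/mL in ethanol.

Image the probes hydrated before and after insertion, with a little dye if needed. That shows whether the coating peels back and how much it swells, which matters because a thicker probe displaces more tissue even if it slides easily.

For the poster, I'd write "Hydrated hydrogel-coated probes showed 62% lower peak insertion force than dry bare probes in agarose (n = 5 each)" and show all ten points. Offer your PI "may reduce insertion trauma" as the motivation for future work. Fresh brain would test whether the force advantage holds in tissue, but the damage claim needs implants with histology, typically NeuN, GFAP and Iba1 against bare controls at an early and a chronic time point.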